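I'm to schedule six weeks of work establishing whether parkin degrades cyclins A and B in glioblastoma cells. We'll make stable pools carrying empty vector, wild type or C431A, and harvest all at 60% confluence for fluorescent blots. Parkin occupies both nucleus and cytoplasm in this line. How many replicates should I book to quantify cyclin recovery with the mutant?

Crowding changes cyclin levels, but harvesting at equal confluence covers that. What bothers me is that one perturbation carries the whole interpretation. A protein's activities lean on common parts, so disabling one often disables another, and the first looks more important than it is. An S6K1 inhibitor, for instance, blocks that kinase but also raises its phosphorylation, possibly removing a form with a non-catalytic job.

Nuclear parkin's other job is repressing transcription, and C431S impairs its repression of both cyclin mRNAs. C431A is untested, but would probably do likewise. Extra replicates would only make me more confident in calling repression degradation.

The first weeks must go to separating the functions by location. I'll put a nuclear export signal on the N terminus of intact parkin, verify redistribution by imaging and fractionation, and titrate wild type to match, since the fusion may be scarce. Every harvest gets split for RNA and protein. I expect the fusion to repress neither transcript, yet still lower cyclin B protein and not cyclin A. I'll set replicate numbers from the scatter in a pilot of that comparison.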